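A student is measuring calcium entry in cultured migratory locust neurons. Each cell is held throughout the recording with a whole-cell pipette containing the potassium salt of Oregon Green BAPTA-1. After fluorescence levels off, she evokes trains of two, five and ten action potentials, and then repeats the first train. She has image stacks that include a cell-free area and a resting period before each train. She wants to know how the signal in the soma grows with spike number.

Use ordinary background-subtracted ΔF/F, and keep the present indicator. Cultured locust neurons cause trouble when they are bulk-loaded with certain AM esters, which they rapidly sequester and expel. That situation calls for starting with Cal-520 AM and checking it with an ionophore. Here the pipette delivers a salt straight into the cytosol and keeps supplying it, so that loading failure does not apply.

The calculation follows from how the light is produced.

1. The camera collects dye fluorescence together with stray light and its own offset. The mean reading over the soma is therefore M(t) = F(t) + B(t). Estimate B from the cell-free area in each frame, and subtract it to obtain F.

2. Fluorescence depends on the amount of dye and on how much of it has bound calcium. Write F(t) = k × D × g(t), where k covers illumination and collection, D is the amount of dye in view, and g is its calcium-dependent brightness.

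3. Average the resting frames before each train to obtain F₀ = k × D × g₀. Because filling has reached a plateau, D is effectively the same at rest and during the train.

4. Calculate ΔF/F = (F − F₀)/F₀. Both k and D cancel, leaving (g − g₀)/g₀, which reflects the change in calcium binding.

5. Take the peak ΔF/F for each train, and plot it against spike number within each cell. Then summarize across cells, treating the cell as the unit of observation.

6. Make the routine checks that fluorescence returns to rest and that the repeated train gives a similar peak.

As with any high-affinity indicator, the curve may flatten as the dye approaches saturation, so report the values as relative fluorescence changes. The student can go ahead with the stacks she already has.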